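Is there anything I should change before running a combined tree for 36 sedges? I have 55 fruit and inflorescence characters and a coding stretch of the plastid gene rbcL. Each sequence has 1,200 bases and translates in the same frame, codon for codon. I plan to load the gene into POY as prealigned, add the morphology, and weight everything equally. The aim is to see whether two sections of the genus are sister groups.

Go ahead as planned. Combining data in POY can hide conflict when length-variable sequences, typically rRNA, are realigned during the search and drift toward the morphological tree. That is when you would anchor positions using secondary structure and free only the ambiguous parts.

Your gene matches codon for codon and enters as fixed columns, so the fruit characters cannot alter its alignment. Run replicated searches, take the strict consensus of the shortest trees, and report Bremer support if the two sections come out together. Compare separate gene and morphology trees as you normally would.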